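An assay that needs more than the activity being tested will overlook cases that have the activity but lack the rest.

A phage may multiply in a bacterial strain yet form no plaques, the clear spots used to score infection. Plaques require repeated rounds of spread through agar, so counting them misses some true hosts.

Likewise, a T cell may recognise normal tissue and discharge its granules while making almost none of the cytokine TNFα, probably because cytokine production needs stronger stimulation. A cytokine screen then clears a self-reactive receptor.

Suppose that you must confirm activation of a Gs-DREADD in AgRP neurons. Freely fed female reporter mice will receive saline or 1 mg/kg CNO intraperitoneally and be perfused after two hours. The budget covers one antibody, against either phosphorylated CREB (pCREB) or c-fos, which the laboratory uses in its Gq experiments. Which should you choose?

One option lies further from the receptor, and each added step is another place for a true response to stall.

| System | Activity | Further demand |
|---|---|---|
| Phage | Replication | Spread through agar |
| T cell | Recognition | Cytokine production |
| Neuron | Gs signalling | Fos induction |

Counting c-fos could therefore make a functional receptor look inert. Weak stimulation may explain the T cells, but the cause in these neurons is unknown, so don't count on extra CNO to help.

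Choose pCREB. The evidence, though sparse, is that Gs raises it in AgRP neurons without detectable c-fos, and that Gq gives the opposite pattern. Score the percentage of reporter cells positive per mouse, working early in the light phase. Include reporter-only mice given CNO and a staining control fasted for 20 hours. Set group sizes from a pCREB pilot, never from the Gq counts.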